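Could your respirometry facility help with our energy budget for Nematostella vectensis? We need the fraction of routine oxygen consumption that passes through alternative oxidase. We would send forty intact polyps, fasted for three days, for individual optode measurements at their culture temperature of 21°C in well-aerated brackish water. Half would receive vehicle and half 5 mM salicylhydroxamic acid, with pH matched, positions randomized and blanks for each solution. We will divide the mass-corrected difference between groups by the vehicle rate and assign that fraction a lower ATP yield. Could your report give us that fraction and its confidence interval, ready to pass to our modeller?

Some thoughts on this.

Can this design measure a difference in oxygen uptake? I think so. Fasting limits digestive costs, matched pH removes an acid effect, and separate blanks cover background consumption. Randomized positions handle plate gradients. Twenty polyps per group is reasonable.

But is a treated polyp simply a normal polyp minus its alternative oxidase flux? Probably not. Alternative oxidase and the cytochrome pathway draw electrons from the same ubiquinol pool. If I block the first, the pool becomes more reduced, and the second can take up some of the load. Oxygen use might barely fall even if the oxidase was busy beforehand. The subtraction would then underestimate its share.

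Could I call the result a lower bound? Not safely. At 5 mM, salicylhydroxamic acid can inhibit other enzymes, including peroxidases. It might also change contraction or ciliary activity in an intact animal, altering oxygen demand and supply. Must the treated rate fall at all, then? Those changes could go either way, and argument takes me no further. It took measurements, so far only a few, to find that 5 mM salicylhydroxamic acid alone can more than double oxygen consumption in intact, unstressed Nematostella, although stress can abolish or reverse the rise. Your polyps will be well aerated at their culture temperature, so the requested fraction would probably come out negative.

Findings are mixed across labs, so I would test this by using the forty polyps as four groups of ten: vehicle, the drug, cyanide, and both together, keeping your matched pH and separate blanks.

What would each outcome mean? A rise with the drug alone would rule out the subtraction outright. No change could hide stimulation cancelling inhibition, so it wouldn't show that the oxidase is idle. A fall would show net inhibition, still blurred by rerouting. Cyanide alone may also raise the rate, so it cannot supply the share either.

The useful comparison is cyanide alone minus both inhibitors, which shows what the drug removes once the cytochrome route is shut. We would give you that as apparent capacity, with its interval, alongside the signed changes from vehicle. For the routine fraction, your modeller will need oxygen isotope discrimination in uninhibited polyps.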